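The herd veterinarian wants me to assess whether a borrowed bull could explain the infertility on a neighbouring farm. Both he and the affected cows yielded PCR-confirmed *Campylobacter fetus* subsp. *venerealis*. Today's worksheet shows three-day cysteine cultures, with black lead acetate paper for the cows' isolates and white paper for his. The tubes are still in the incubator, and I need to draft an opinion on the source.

The natural first move is to declare different biovars and look for another source. But three days leaves about a fifth of intermedius isolates looking negative, so I could clear this bull wrongly. I will hold my opinion and reread his strip on day five, which catches most slow producers. If it stays white, I will request L-cysteine transporter PCR. A 310 bp product supports biovar venerealis and a real mismatch. Late blackening or a 714 bp product means intermedius, keeping him a candidate without proving transmission.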